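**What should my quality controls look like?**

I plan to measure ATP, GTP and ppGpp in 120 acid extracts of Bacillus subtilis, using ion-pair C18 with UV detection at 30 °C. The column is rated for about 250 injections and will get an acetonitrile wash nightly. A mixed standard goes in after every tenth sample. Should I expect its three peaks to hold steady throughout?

**Best answer**

Notice that your only cleaning step removes one class of dirt, while your samples deliver several. Whatever the wash cannot dissolve accumulates, and the analyte that interacts most with the deposit can fail while everything else looks healthy.

Here the deposit would probably be divalent metal ions, which bind phosphates and are poorly removed by acetonitrile. With E. coli extracts, ppGpp can split into a sharp peak and a flat one after just 30–50 injections. The timing for Bacillus is unknown, but I would suspect that your ppGpp area will appear to fall while ATP and GTP remain acceptable.

Record the ppGpp standard's area, width and symmetry from the first injection, and make a chelating wash routine, initially every 20–25 injections. If the column tolerates pH 8, run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and 30 mL of 5% acetonitrile before your organic wash. Then reload the ion-pair reagent. Also test extracts spiked at your expected levels, because even a clean column may leave you needing a separate anion-exchange run for ppGpp and pppGpp.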